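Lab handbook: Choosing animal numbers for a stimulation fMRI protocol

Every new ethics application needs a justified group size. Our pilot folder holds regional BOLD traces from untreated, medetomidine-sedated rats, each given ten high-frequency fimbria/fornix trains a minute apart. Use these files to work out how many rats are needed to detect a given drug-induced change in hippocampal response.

1. Normalize pilot traces to their initial baselines, preserving slow elevations. Label each session by whether its first hippocampal response recovers promptly or lingers, cutting between the recovery-time clusters. About half linger, probably through afterdischarges, and also have larger late responses. A pooled standard deviation therefore mixes two states, even without train one. Do not split a uniform set.
2. Compute 100 × (signal / baseline − 1) against the 12 seconds before each train. Average trains five to ten per rat, because responses have stabilized by then.
3. Estimate the standard deviation s within each class, since treatments will be compared within class.
4. For a difference Δ, 80% power and two-sided 5% significance, start from n ≈ 16 × (s / Δ)² per group in that class. Refine small values with a t-based calculation.
5. Enroll roughly 2n per group, plus a margin, because only about half will enter that class.
6. Specify blind classification at every scan, class counts and an additional all-animal comparison. Rats can switch, and a drug that alters class membership can bias within-class estimates.

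The supporting evidence is limited, so check the fraction in our pilots and seek electrophysiological confirmation.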